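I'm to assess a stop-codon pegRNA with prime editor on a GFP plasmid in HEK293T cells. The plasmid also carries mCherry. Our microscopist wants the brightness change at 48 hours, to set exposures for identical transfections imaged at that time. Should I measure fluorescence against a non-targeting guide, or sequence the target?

Variable delivery would worry most people, but mCherry lets me account for it.

My control never brings the editor to GFP, and controls like that confuse an agent's presence with its chemistry. A ubiquitin carrier protein, for instance, can seem active in an omission test despite being unable to carry ubiquitin. Here, targeted nickase can lower protein without editing or lowering mRNA. To claim an efficiency, I'd need sequencing and the same pegRNA with nickase lacking reverse transcriptase.

But that error requires assigning the dimming to a cause, and the microscopist only needs its size. Any nickase contribution will be present in her dishes too, and belongs in the answer. Sequencing would miss it.

I'll measure fluorescence at 48 hours in matched pegRNA and non-targeting wells, use red to identify transfected cells and check delivery, and give her the ratio of green intensity between the groups, labeled as relative brightness.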